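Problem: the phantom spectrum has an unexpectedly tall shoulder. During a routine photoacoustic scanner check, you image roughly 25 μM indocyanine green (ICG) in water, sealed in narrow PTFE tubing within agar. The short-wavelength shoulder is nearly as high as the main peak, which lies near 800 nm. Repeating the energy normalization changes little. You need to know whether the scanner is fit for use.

**Likely cause.** ICG has adsorbed to the PTFE, where it appears to aggregate. This brings the bands closer in height and moves the peak about 20 nm to the red. Normalization fails because the absorber itself has changed.

**Diagnosis.** Load four identical tubes with dye, water, copper sulfate and nickel sulfate. Match the absorbers' peak absorbances and save their cuvette spectra. About 100 mM copper sulfate gives an optical density of 1 per centimeter at 810 nm. Image everything together under comparable light.

View the cross-sections before averaging. If only ICG looks hollow, suspect wall binding. If the sulfates do too, examine detector bandwidth and reconstruction.

Outline each tube including its wall, subtract background, and multiply the mean spectrum by copper's absorbance-to-signal ratio at each wavelength. Nickel agreeing with its cuvette spectrum supports the calibration. Copper agrees automatically.

**Action.** If ICG alone disagrees, flush with water and rescan for retained dye, then try another tube material. This remedy needs testing, so demand a filled image and a cuvette match. Never simply subtract 20 nm.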